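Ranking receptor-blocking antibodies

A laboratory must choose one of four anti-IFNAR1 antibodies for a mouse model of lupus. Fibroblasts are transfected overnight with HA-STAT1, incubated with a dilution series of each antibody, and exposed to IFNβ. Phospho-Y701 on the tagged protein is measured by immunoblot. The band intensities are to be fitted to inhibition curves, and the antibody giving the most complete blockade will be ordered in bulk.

Build the curves from endogenous STAT1 in untransfected cells. Transiently overexpressed STAT1 can acquire Y701 phosphorylation independently of IFNAR1, so complete blockade may look partial. Evidence is sparse, and some systems show no such background, for unexplained reasons. If the tag is essential, first test wild-type and receptor-knockout cells, each with and without IFNβ. Assume neither that knockouts will be blank nor that resting bands reflect DNA-induced interferon. Reducing the plasmid is a sensible but unproven remedy, so proceed only once knockouts show little signal and wild-type cells respond clearly.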